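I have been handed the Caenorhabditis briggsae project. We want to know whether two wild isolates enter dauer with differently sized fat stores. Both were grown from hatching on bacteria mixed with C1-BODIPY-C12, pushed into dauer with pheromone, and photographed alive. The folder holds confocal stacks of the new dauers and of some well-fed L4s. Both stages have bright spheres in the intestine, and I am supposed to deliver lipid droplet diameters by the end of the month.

Before measuring, I need to identify those spheres separately for each stage. In C. elegans, this dye is brightest in gut granules in late non-dauer larvae, yet in newly formed daf-2 dauers the bright bodies are mostly lipid droplets. A brightness filter tuned on my L4s could therefore delete the very things I want.

The evidence for that dauer assignment is narrow, though, and I have changed both the species and the route into dauer. I need my own test.

I will look for a C. briggsae mutant equivalent to glo-4 and confirm that it lacks gut granules. Then I will feed it and its parent strain dye from L1, induce both with pheromone, and image equally aged dauers at identical settings. If the spheres persist, granules contribute little. If they vanish, they were probably granules, and I will take diameters from fixed specimens.

I also want fixed Oil Red O staining of both isolates to reproduce the live pattern. If no mutant is available, fixed staining will supply the measurements.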